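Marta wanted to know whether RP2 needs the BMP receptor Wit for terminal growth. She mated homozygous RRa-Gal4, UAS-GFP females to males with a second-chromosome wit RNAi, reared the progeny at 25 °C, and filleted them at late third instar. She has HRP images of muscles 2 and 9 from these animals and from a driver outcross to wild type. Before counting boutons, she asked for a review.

Redo the cross so that the dissected larvae carry two copies of the driver-GFP chromosome. Use double balancers to make a stock homozygous for both the RNAi and the driver, then mate it to the original driver stock. Compare the progeny with two-copy larvae lacking the RNAi.

Marta's present animals have one copy. By third instar, that generally marks only aCC on muscle 1, while RP2's endings on muscles 2, 9 and 10 become visible with the second copy. HRP reveals those endings either way, so she could count them, find no change, and dismiss Wit without having appreciably depleted it. Her existing fillets are still useful for asking about aCC.

This pattern has not held in every lab, and an unlabeled cell may retain some Gal4 activity. She should therefore stain a few larvae of both genotypes for GFP and HRP and tally labeled terminals by muscle. She should then verify Wit loss in RP2 itself and score only boutons she can trace to that cell.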